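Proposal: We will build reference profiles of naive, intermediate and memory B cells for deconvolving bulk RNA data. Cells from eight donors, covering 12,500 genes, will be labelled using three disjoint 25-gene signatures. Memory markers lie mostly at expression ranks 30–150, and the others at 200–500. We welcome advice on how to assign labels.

Review: These signatures will compete while differing in a trait unrelated to the question. Any score that rises with such a trait favours whichever candidate has most of it. In learning experiments, picking the lower-valued option is counted as exploration, so after rewards reverse, people who merely cling to their old favourite look adventurous.

Here the extra trait is expression level. Scanpy's `score_genes` draws controls from 25 bins, and matches them poorly in the wide top bin. Your memory markers occupy its upper third, which scores high, while the others sit where scores run low. Disjoint lists don't prevent these offsets. Taking the highest score could fill your memory reference with naive cells and distort every deconvolution.

Please specify Adjusted Neighborhood Scoring from the outset. Pool all donors, order genes by mean log-normalized expression, and discard markers among the top 50. From each marker, subtract the 100-gene window, outside its signature, that is closest to it in mean expression. Average within signatures and give each cell the highest-scoring label.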